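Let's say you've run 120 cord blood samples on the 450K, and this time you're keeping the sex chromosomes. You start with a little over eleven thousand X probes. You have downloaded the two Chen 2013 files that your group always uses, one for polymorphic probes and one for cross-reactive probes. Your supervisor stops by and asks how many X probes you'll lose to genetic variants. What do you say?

Scale from the whole array and you might answer, "Over a thousand." You would actually lose none, and the variant-affected probes would stay in. Chen's polymorphic file skips X and Y, even though the cross-reactive file covers both. So match each file to the manifest and count its unique probes, chromosome by chromosome. When X shows zero, read that as missing coverage. Switch to a recent annotation, confirm that it includes X, and count again. For allele frequencies above 1%, tell your supervisor to expect roughly 150 to 180.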